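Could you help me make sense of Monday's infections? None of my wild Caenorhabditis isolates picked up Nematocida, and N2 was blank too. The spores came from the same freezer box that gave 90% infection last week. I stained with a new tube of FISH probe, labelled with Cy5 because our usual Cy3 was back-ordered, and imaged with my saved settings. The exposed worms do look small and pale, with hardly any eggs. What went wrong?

Your saved Cy3 settings almost certainly missed the Cy5. Small, pale worms with few eggs suggest the infection worked, and the blank N2 points to detection.

Reimage the same slides with roughly 640 nm excitation and 660 to 720 nm emission, starting with N2. Use the camera, since Cy5 is barely visible by eye. If the slides have faded, remount leftover stained worms.

If that channel is blank too, look for spores in the intestinal cells by DIC or with Direct Yellow 96. Finding them implicates the staining, so check the new probe's sequence and dilution, then restain alongside any fixed worms from last week. Only repeat the infection with a fresh aliquot if N2 shows no parasites by either method, and don't score the wild isolates until N2 is positive.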